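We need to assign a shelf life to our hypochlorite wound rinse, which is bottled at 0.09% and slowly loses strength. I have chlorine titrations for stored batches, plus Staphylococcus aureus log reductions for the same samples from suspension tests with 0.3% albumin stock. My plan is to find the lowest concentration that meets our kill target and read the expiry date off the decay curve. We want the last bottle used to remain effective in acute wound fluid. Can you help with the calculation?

The concentration threshold needs remeasuring first. With so little albumin, dilute hypochlorite can appear several logs more effective than in equally diluted acute exudate, so your expiry could fall much too late. Exudate's protein breakdown products are the likely cause. Matching its total protein with albumin and erythrocytes can overcorrect and make you reject useful batches. Build the load around peptides instead.

1. Make sterile broth at pH 7.2 from casein peptone (15 g/L), soy peptone (5 g/L) and sodium chloride (5 g/L).
2. Prepare the inoculum in that broth. This change matters most, as ordinary diluent holds just 1 g/L peptone.
3. Add one part inoculum to one part 3 g/L bovine serum albumin, free of erythrocytes, and allow two minutes.
4. Add eight parts fresh or aged rinse, titrated that day. Peptone ends at 2 g/L and albumin at 0.3 g/L.
5. Neutralize at 1, 5 and 15 minutes, plate, and subtract log10 survivors from log10 control counts. Carry the clean and dirty loads in parallel.
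6. Check strengths that kill partially against pooled, centrifuged, sterile-filtered acute exudate, because evidence for the recipe is sparse. Exudate replaces the albumin volume, and those bacteria go in ordinary diluent. Record any dilution at collection and keep chronic wound fluid separate.
7. For each pair, calculate the artificial-load reduction minus the exudate reduction and plot it against the pair mean. Report the mean difference, its confidence interval and the limits of agreement (mean ± 1.96 standard deviations). A positive mean warns of an optimistic expiry, and a wide interval around zero leaves agreement unproven.
8. Find the lowest strength that reliably meets your target under the peptone load at the intended contact time. Read the date from your decay curve, allowing a margin for uncertainty.

That date does not establish activity in undiluted exudate, bleeding wounds or biofilms.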